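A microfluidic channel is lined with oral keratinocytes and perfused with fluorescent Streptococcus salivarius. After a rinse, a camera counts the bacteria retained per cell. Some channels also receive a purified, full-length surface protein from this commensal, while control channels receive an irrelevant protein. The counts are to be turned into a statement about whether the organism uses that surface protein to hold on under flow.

Reading an undiminished count as "no role" could discard a real adhesin. To see why, let f be the fraction of normal attachment that requires the protein's host sites, and θ the fraction of those sites occupied by added protein. In a simple model, blocking leaves 1 − fθ of the control count.

If the added protein can also grip bacteria, occupied sites capture them, contributing an extra term B. The ratio of treated to control counts becomes

R = 1 − fθ + B.

Blocking can subtract at most one, whereas bridging can push R to ten or more. A higher dose can increase B too, so B must be removed physically.

Express the ligand-binding domain alone, and verify by flow cytometry that it binds keratinocytes while bacterial staining matches antibody-only background. Now B is approximately zero, and percent inhibition, 100 × (1 − R), approaches 100f at saturation.

Run fragment, full-length protein and irrelevant protein in parallel channels. A fall with the fragment and a rise with the whole protein support bridging and a role in attachment, although paralogs may share those sites.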